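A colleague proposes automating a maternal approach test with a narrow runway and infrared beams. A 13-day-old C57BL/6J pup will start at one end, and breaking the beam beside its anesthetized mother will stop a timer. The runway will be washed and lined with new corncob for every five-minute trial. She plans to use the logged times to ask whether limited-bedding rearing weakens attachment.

The floor is my main concern. In ordinary cages, bench experience is that most of these pups freeze on completely clean bedding. If that happens in the runway, both groups will time out and any difference could disappear. The goal beam also cannot distinguish a frozen pup from one wandering near the start.

I would add an overhead camera to score immobility, and prepare a mixture of 30 cc of each litter's soiled bedding per 100 cc of clean corncob. About nine in ten normally reared pups approach on this in a cage. It is a workable recipe without side-by-side proof of its advantage, and a runway is different enough to warrant checking.

In one session, randomly allocate control littermates from several litters to clean or mixed bedding, with the mother present. Spread it evenly below the beams, renew it after cleaning between pups, and score five minutes of approach and immobility. Treat timeouts as censored.

I recommend running this check before the main cohort and keeping the mixture if it reduces freezing.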